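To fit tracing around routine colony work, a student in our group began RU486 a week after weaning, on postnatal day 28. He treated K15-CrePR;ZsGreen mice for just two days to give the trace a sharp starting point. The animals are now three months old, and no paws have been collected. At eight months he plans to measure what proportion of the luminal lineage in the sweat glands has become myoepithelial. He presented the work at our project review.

The main concern is the age at treatment. Paw sweat glands are mature at about three weeks, and K15 appears to be active in both coil layers once they mature. A short pulse limits when cells are marked, but it does not restrict marking to luminal cells. His mice have probably carried green myoepithelial cells from the outset, and these slowly dividing cells could remain at eight months and be counted as conversions.

He can examine a few paws now, although they cannot reveal which layer a green cell came from. The cohort remains useful for following the coil as a whole. For the luminal question, we recommended starting again with induction while the glands are still forming.

1. Work out an RU486 dose appropriate for nursing pups and deliver it on each of postnatal days 5, 6, 7, 8 and 9. Dosing just before weaning is no safe compromise, because specificity between days 9 and 21 has not been mapped.
2. Take the first paws on day 22, and stain for luminal K18 and myoepithelial smooth muscle actin.
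3. In confocal stacks from each animal, divide the green myoepithelial count by the count of all green coil cells. Commit to the long chase only if this is essentially zero and luminal labeling stands clearly above vehicle background. Otherwise, retry the early window with less drug or validate a different luminal driver.
4. Leave induced siblings untreated until eight months. Collect separately housed vehicle litters at that age too, to capture leak during adulthood.
5. Tally coil, duct and epidermis independently at both ages. Report possible conversion only where myoepithelial labeling outstrips what the starting contamination and leak could produce.

We cautioned that other groups have had mixed results, and that reporter and dose may influence selectivity. He should include a few adult-induced ZsGreen mice in the pilot and confirm that they show two labeled layers while the pup-induced mice show one.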